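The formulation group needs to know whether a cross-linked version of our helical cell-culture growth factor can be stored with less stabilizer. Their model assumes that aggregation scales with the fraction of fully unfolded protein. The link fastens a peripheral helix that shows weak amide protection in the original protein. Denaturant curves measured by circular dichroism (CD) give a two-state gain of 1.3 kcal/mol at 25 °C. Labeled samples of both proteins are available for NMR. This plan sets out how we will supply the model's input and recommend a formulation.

The decision depends chiefly on which free energy enters the model. The CD value implies about ninefold less unfolded protein. However, fastening a loose helix can shift the ellipticity curve while the core unfolds nearly as often as before, and a good two-state fit does not exclude this. We will provisionally enter an unchanged unfolded fraction, keep ninefold as the likely best case, and measure the input by hydrogen exchange.

1. We will confirm from the original protein's protection pattern that the link lies outside the slowest-exchanging core, and select the core reporters in advance.

2. Both proteins will share one D2O time course, with most two-dimensional spectra between 0.25 and 3 half-lives of the original core and several much later. The target rate error is 5%. Initial one-dimensional spectra will capture fast sites around the link, where we anticipate larger changes.

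3. We will keep solution conditions consistent with CD and vary concentration to detect self-association. A second pH will test whether exchange is in the equilibrium, or EX2, regime.

4. For each amide, protection is PF = k_intrinsic/k_observed. Core reporters alone will give ΔΔG = RT ln(PF_linked/PF_original). The model will receive exp(−ΔΔG/RT), with its uncertainty, as the relative unfolded fraction. Including sites near the link could inflate the apparent benefit.

5. If the core gains much less than CD suggests, we will seek local ordering through narrower amide lines, more helical shifts and slower proteolysis.

6. We will recommend less stabilizer only after a direct storage test. A small global gain will not disqualify the variant, because aggregation could start at the loose helix, a route the model omits.

There is little evidence on how often CD overstates such gains. If our core measurements agree with it, we will adopt the larger value.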